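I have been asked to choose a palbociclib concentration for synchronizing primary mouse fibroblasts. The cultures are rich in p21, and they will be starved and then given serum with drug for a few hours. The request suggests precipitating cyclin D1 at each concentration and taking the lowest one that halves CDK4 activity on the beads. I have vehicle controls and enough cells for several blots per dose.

That criterion might never be met, even at a fully effective dose. Washing should remove palbociclib, and cyclin D1 precipitates can keep both activity and T172 phosphorylation while p21 precipitates lose them. Although most complexes normally carry p21, treatment apparently leaves the active ones p21-free, so neither pull-down substitutes for the other.

I will pick a G1 harvest from an EdU time course and choose the dose from whole-lysate phospho-pRb divided by total pRb.

Then I will split each lysate among cyclin D1, cyclin D3 and p21 antibodies, recording recovered CDK4, cyclin and p21. For each, I will calculate activity per CDK4 and, on two-dimensional gels, the most acidic CDK4 spot over total CDK4. If cellular phospho-pRb falls, active cyclin beads will not persuade me to add more drug.

The evidence is qualitative and comes from one human colon line, so my fibroblasts need checking. Roscovitine throughout stimulation should lower cyclin-bound T172 phosphorylation, and after palbociclib, active cyclin D1 complexes should survive p21 depletion.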